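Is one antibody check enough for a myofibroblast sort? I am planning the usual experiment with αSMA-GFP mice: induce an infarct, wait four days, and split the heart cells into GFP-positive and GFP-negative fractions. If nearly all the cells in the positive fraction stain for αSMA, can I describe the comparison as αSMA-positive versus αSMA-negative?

That description would put the wrong label on your second fraction. Four days after infarction in these mice, about four in five αSMA-positive cells are GFP-negative, even though most GFP-positive cells do contain the protein.

Your check measures purity, which is the number of cells with both signals divided by the number with GFP. Your claim also depends on capture, which is the number with both divided by the number with αSMA. Purity can look excellent while capture sits near 20%, because missed cells never enter the purity calculation.

GFP might be lagging behind the protein, or the missed cells might be vascular mural cells, in which case early GFP-negative fibroblasts could still be a valid comparator. You do not have to resolve that, since reporter and protein agree closely in both directions by day 10.

Accept the loss of the early time point and harvest on day 10. Digest the ventricles, remove 7AAD-positive dead cells, set GFP background with uninjured fibroblasts, and sort. Stain some of the GFP-negative fraction before you call it αSMA-negative.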